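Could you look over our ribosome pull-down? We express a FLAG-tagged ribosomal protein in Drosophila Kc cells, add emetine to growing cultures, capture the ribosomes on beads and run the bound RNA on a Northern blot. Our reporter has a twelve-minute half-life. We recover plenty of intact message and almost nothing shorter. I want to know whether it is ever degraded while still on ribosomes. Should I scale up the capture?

Change the treatment first. Ongoing transcription keeps supplying intact message that swamps any fragments, and scaling up preserves that ratio.

Add actinomycin D to 5 µg/mL and wait one half-life, here twelve minutes. Then add emetine to 100 µg/mL, leaving the first drug in, and harvest for capture ten minutes later. The wait costs about half your intact RNA, but existing transcripts enter decay unreplaced, so the fragments' share rises.

Support for this timing is limited and comes from gradients, so also try six minutes and emetine alone. Keep the best fragment-to-intact ratio with usable signal.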